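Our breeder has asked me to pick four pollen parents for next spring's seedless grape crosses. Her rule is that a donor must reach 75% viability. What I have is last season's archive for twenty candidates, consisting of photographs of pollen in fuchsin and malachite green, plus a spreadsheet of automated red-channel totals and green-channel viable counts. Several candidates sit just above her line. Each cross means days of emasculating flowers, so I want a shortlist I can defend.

Those borderline passes depend on what the software accepted in green. Certain genotypes have little stained protrusions on viable grains, probably extruded cytoplasm, that are counted there but never in red. At one per ten viable grains, a 70% donor would pass at 77%. Averaging more fields wouldn't rescue me.

I'll open the macro and each candidate's photographs. If a single low area threshold served both channels, I'll measure examples of aborted grains, viable grains and protrusions, then reset it separately. Red must still admit the smallest aborted grains. Green should start just short of the smallest true viable grain among all twenty candidates.

Then I'll recompute 100 × green / red from pooled counts of about 1,000 grains per sample. I can't predict the size of the correction, so I'll inspect whatever drops out and check each candidate against my own tally. Where size can't separate protrusions from grains, my tally stands.

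Only then will I apply the 75% rule, followed by a germination test on the chosen four.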